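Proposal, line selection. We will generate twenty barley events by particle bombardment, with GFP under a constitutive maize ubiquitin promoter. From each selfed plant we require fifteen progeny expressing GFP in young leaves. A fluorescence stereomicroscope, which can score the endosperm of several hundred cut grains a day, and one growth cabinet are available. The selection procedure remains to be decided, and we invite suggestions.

Review. The tissue that is quickest to score here differs from the one in which expression is required. A convenient proxy of that sort can report inheritance faithfully while misreporting activity, because tissues needn't treat the same insert alike.

In bombarded emmer wheat with a rice actin promoter, also constitutive, endosperm fluorescence promises about a tenth more expressing seedlings than appear. Some events deliver none, and even those segregating 3:1 in endosperm can disagree. The mechanism is uncertain. For barley and your promoter this is only a suspicion, but if it holds, sorting grains alone would fill the cabinet with some families that you cannot use.

I suggest settling it event by event. Cut about forty grains from each, retaining the dark ones, and germinate the embryo halves in numbered wells. Score each leaf against its own endosperm as both positive, endosperm only, leaf only, or neither. If n bright endosperms give no dark seedlings, the 95% upper limit on failure is about 3/n, so thirty support a limit of 10%. Use endosperm as a first sort where agreement is good, retain several independent events, and choose the final fifteen by leaf fluorescence.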